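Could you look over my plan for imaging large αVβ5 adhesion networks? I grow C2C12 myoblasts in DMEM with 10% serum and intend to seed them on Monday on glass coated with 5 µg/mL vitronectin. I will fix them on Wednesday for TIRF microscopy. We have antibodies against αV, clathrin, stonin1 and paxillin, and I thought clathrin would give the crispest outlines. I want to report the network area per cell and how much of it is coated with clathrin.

Seed on fibrillar collagen I, which gives networks in one to three days. Although vitronectin binds αVβ5, it gives focal adhesions at one day, small reticular adhesions around four, and large networks only by about ten. Wednesday would probably be too early.

1. Chill the coverslips and reagents. On ice, mix eight volumes of rat-tail collagen I (3–4 mg/mL) with one volume of 10× DMEM.
2. Add one volume of 10× reconstitution buffer, giving about 26 mM sodium bicarbonate and 20 mM HEPES. Check that the pH is near 7.4.
3. Centrifuge at 9,000 g for 3 minutes at 4 °C.
4. Spread the mixture very thinly over the cold glass with a pipette tip, since TIRF reaches only about 100–200 nm.
5. Leave it on ice for 5 minutes, then polymerize for 30 minutes at 37 °C in 5% CO₂.
6. Keep the coating wet, seed in your usual medium, and fix after 48–72 hours.
7. Identify networks as interconnected structures with αV and stonin1 but no paxillin. Integrin alone would also pick up focal adhesions.
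8. Segment them before opening the clathrin channel. Most of a network lacks clathrin, so clathrin outlines would capture only scattered patches.
9. Sum the network area for each cell. Calculate coverage as the clathrin-positive area inside the networks divided by total network area.

Include Matrigel, which suppresses networks but spares coated pits, and β5 depletion, which should make stonin1 diffuse.

Nobody knows why collagen works, so do not assume that a dilute acidic coating or serum-free medium will do the same. Its speed advantage also rests on example images without a matched, quantified comparison. Check it by fixing cells on both coatings at 24, 48 and 72 hours and scoring the fraction with networks.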